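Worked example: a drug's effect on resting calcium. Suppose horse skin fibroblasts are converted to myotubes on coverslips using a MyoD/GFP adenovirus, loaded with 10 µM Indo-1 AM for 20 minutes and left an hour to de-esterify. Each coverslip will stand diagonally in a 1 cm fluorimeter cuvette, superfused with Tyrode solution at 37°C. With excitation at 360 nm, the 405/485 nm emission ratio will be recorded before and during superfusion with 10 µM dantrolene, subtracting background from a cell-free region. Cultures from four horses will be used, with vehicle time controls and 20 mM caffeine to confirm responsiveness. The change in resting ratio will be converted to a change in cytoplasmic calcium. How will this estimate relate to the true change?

Following the signal from the dye outward, some Indo-1 will enter organelles or unconverted fibroblasts, and GFP may add a little background at 485 nm. These mostly steady contributions tend to blunt a real change and bias calibration, while your vehicle controls cover leakage and bleaching.

The light then has to cross the bath, which changes when you add drug. Dantrolene is yellow, with a broad absorption band near 380–390 nm. Losing 360 nm excitation dims both channels equally and cancels in the ratio. On the way out, however, 405 nm light is absorbed strongly and 485 nm light hardly at all. Taking a rough extinction coefficient of 15,000–20,000 per molar per centimetre at 405 nm, 10 µM over a 0.5 cm path gives an absorbance of 0.075–0.1. That lowers the ratio by roughly 15–20% with no change in calcium. Dantrolene also fluoresces, particularly in membranes, and any contribution at 485 nm lowers the ratio further.

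Subtracting a cell-free background cannot restore absorbed photons or remove cell-associated drug fluorescence, and neither vehicle nor caffeine tests for these effects. The calibration will therefore turn the lost light into lost calcium. Because resting cells sit fairly close to the minimum ratio, the error could be tens of nanomolar from a baseline near 100 nM, comparable to or larger than the likely real effect.

Your estimate will overstate the fall in calcium, and will probably show a fall even if none occurs. Measure the artefact in the same geometry by adding dantrolene to loaded cells with calcium clamped using ionomycin and calcium–EGTA buffers, and check unloaded cells for drug fluorescence. Correct each channel and determine the calibration limits with drug present. Alternatively, use a longer-wavelength indicator such as Cal-590, after checking it for interference.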